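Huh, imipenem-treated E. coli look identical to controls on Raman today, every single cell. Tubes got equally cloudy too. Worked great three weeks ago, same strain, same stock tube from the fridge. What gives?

Your imipenem has almost certainly gone off. It is one of the least stable antibiotics in solution, and three weeks in the fridge can destroy much of its activity. The equally cloudy tubes show that the cells really grew, so the Raman result is believable.

Make a fresh stock from powder at about 1 to 2 mg/mL in sterile water or 10 mM phosphate buffer, pH 7.2, correcting for potency and any cilastatin content. Dissolve it without heating and filter sterilise. Use it that day or freeze single-use aliquots at −70 to −80 °C, since −20 °C is unreliable for imipenem.

To confirm, run old and fresh stocks side by side in an overnight MIC test against your strain and E. coli ATCC 25922, which should read roughly 0.06 to 0.25 mg/L. The outcomes, likeliest first, are these:

1. If only the fresh stock works, the old one has degraded. Discard it and recheck any recent results that relied on it.

2. If both stocks work, suspect today's setup, such as a missed addition, a dilution slip or too heavy an inoculum. Check the arithmetic and starting density, remembering that MICs are measured at about 5 × 10⁵ CFU/mL and dense Raman cultures may need more drug.

3. If fresh stock inhibits the reference strain but not yours, you probably have a contaminant or a strain mix-up. Streak today's culture for purity and restart from the freezer.

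4. If neither strain responds properly to fresh stock, suspect the powder, especially if it has been damp, and try a new vial with fresh broth.

You needn't wait overnight to try again. Set up untreated, old-stock and fresh-stock tubes at your usual dose and follow the optical density. Within about two hours, active imipenem should stall growth and produce swollen, rounded cells under the microscope. Wash those gently for Raman, because they burst easily.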